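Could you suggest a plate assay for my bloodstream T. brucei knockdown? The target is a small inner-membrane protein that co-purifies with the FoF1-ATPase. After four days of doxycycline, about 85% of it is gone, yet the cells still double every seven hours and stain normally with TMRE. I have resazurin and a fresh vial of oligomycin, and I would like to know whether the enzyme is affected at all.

Titrate carboxyatractyloside, which blocks the ADP/ATP carrier feeding the enzyme. Spare ATPase capacity can hide substantial loss, and oligomycin may reveal only a twofold sensitization where carrier inhibition gives tenfold or more. Plate induced and uninduced cells together across ten threefold-spaced doses, reaching millimolar levels if solubility allows. Normalize each to its own drug-free wells, then compare EC50(uninduced)/EC50(induced) with the variation in parental cells. Evidence is limited, so check both drugs on a known subunit knockdown first. Confirm any hit on blue native immunoblots, and blot for the carrier too.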